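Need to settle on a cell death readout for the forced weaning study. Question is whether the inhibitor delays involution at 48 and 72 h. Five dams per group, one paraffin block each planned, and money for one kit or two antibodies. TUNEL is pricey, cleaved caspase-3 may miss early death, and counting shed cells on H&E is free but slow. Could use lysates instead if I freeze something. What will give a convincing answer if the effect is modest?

Make blinded morphometry on H&E your main evidence, and spend the money on antibodies to cleaved caspase-3 and pSTAT3 (Tyr705). Your question is whether involution is delayed, and accumulated structural change shows that better than a snapshot of dying cells, whose numbers also depend on clearance.

Specify the main measures beforehand: shed cells per 100 alveoli at 48 h, and the percentage of area occupied by adipocytes at 72 h, with alveolar area as support. Score about ten systematically chosen fields at each of two or three well-separated levels, avoiding the lymph node, and average to one value per dam. QuPath is free and speeds up the area measurements considerably.

You're right that early death is largely lysosomal and doesn't require executioner caspases. However, shed cells do become positive for cleaved caspase-3, so the stain makes them much quicker to count. Score luminal and epithelial positives separately. Nuclear pSTAT3 tells you whether the trigger for involution is blunted, although it could be unchanged if your inhibitor acts downstream. A delay may give fewer dying cells at 48 h but more at 72 h, as the peak moves later.

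I'd choose TUNEL only if the inhibitor targets caspases, or if you specifically need a death marker that doesn't rely on them. Lysates are a weak primary readout because retained milk and changing cell composition distort loading. Still, snap-freeze the opposite gland, since it costs nothing and allows westerns or qPCR later.

With five dams per group, controlling variation matters more than the stain. Standardize litter size, remove pups on the same lactation day (about day 10) at the same hour, and fix the same region of gland 4 for 24 hours. You'll reliably detect only differences of about two standard deviations at one time point, so analyze both times together, and if the five were meant to cover both, put them all at 72 h.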